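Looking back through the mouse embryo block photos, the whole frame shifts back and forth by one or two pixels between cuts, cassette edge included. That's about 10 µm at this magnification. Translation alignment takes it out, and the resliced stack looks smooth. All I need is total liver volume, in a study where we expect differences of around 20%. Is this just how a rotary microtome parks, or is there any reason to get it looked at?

Yes, that's ordinary parking variation, and I wouldn't get it looked at. The block rarely stops in exactly the same place on a rotary microtome, and a little movement in the camera mount looks much the same. Because the cassette edge moves with the tissue, it is a shift of the whole image, and translation alignment is the right correction.

It won't matter for your liver volumes. Sliding an outline sideways doesn't change its area, so summed area times section spacing would be essentially the same even without alignment. Any effect of resampling is negligible against a 20% difference. Just use the true distance between photographs, allowing for any skipped cuts, and keep processing and tracing rules the same across groups.

A service would only be warranted if the movement grew, the block felt loose, or you began getting chatter or alternating thick and thin sections. With a smooth resliced stack, you can go ahead and measure.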